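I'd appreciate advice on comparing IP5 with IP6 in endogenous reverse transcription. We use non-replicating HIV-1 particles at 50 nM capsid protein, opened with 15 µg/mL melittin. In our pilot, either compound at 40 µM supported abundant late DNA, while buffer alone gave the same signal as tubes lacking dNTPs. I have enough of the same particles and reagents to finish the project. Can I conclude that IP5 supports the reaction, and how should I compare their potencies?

Late DNA can form at melittin doses too low to reveal a need for IP6. That concern arises below roughly 2.5 µg/mL at your particle concentration, where surviving envelope may shelter the core and make even an inactive additive look sufficient. The boundary is poorly established, so the practical check is whether synthesis fails without the additive and stays strong with it.

You are at 15 µg/mL, and your buffer-only reaction is already at background. You can therefore credit IP5 with supporting synthesis and proceed at your present dose.

Make matching twofold dilution series of IP5 and IP6, adjusted to the same pH and broad enough to capture both baseline and maximum. Hold the particle batch, melittin lot, nucleotides and magnesium constant, and retain both negative controls. Incubate for 16 hours at 37°C, measure late copies and fit each curve. Report the half-maximal concentration and the maximum yield separately, with uncertainty from independent repeats. Similar yields at 40 µM do not establish equal potency, since both compounds might be near saturation there.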